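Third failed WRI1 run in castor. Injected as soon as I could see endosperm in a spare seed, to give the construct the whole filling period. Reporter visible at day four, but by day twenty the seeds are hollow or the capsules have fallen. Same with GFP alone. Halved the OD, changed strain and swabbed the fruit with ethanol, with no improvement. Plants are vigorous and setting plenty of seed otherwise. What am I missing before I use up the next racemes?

You're most likely injecting too early. Young castor seeds nearly all abort after injection, possibly because the endosperm is still dividing. Failure with GFP alone argues against WRI1, and day four expression only shows that delivery worked.

Tag flowers at pollination, inject at about 40 days, when oil synthesis is fastest, and harvest 20 days later. Much older seeds have little oil left to make. Even then, expect to lose half or more, so inject at least 25 capsules per construct for ten survivors. Timing can shift with cultivar and temperature, so check spare seeds for well-defined, oily endosperm that isn't yet drying. If unsure, try 35, 40 and 45 days, scoring survival at harvest.

If nearly all still abort, compare untouched, needle only, buffer and GFP capsules on one raceme. Losses with the needle alone indicate wounding, so use a finer one away from the attachment point. Buffer losses call for less volume, injected slowly, and a second hole to release pressure. If only Agrobacterium kills them, even in older seeds, switch to cultured endosperm slices.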